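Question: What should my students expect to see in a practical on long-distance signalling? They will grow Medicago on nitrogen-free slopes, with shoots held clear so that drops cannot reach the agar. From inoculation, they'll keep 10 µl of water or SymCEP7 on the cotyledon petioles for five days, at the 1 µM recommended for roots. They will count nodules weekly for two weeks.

Best answer: The obvious objection to a long-distance demonstration is leakage onto the roots, which your arrangement prevents. Less obvious is that the recommendation was written for a different application site. The concentration in a tube says little about the concentration at a receptor, and if the tissue that normally screens out most of a dose is skipped, a helpful amount can become an excess.

For SymCEP7 that screen is probably the root endodermis, since the receptor operates in the shoot's vascular tissue. You couldn't deduce what an excess does, and the mechanism is unknown, but the outcome in this system is established. Your students should see fewer and later nodules than with water, and will go home believing that this hormone's job is to block nodulation.

To show promotion, give them 10 nM. The useful range on petioles is 10 pM to 10 nM, with nothing detectable at 100 nM and inhibition at 1 µM, so prepare the dilution yourself. Pool the class counts to reach about 24 plants per treatment. Unlike root dosing, this needs no session two days beforehand, but have them apply the first drop as they inoculate, because waiting until the next day appears to give no boost.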